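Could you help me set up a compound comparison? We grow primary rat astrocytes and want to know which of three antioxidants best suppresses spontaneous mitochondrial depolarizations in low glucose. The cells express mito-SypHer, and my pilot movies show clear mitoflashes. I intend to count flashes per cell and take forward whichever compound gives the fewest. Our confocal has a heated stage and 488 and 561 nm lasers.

Add TMRM to those same cells before ranking anything. Each flash is a matrix alkalinization in response to a voltage drop. Deleting a protein such as OPA1 can nearly abolish the response while the drops continue, and a compound that did likewise would wrongly win your comparison.

1. Titrate TMRM for astrocytes, using 4–20 nM as a starting range borrowed from other cells.
2. Acquire both channels concurrently at 37°C, at one frame per second or faster.
3. With SypHer hidden, mark sudden, reversible TMRM losses that exceed baseline noise.
4. Reveal SypHer, confirm focus, and score whether it rises in that region within a frame of onset.
5. Calculate each cell's drops per minute and its coupling, meaning drops with flashes divided by all drops. Aim for 60–200 drops per condition over at least three preparations.

Rank compounds by drop frequency and show coupling alongside. Check viability too, since apoptotic stress lowers coupling.

Evidence across labs is mixed, and astrocytes may behave differently, so first see whether untreated cells in normal glucose reach roughly 90% coupling.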